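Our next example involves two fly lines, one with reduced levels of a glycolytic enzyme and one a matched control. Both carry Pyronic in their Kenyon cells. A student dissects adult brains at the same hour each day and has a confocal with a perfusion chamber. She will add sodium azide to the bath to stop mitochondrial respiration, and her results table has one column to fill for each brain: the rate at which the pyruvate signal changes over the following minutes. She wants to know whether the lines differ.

You may remember that people sometimes struggle with live brains for no good reason. When the goal is simply to rank resting metabolite levels between genotypes, Pyronic and Laconic can still be read after 30 to 45 minutes in ice-cold 4% paraformaldehyde, at least in adult mushroom bodies.

But look at her column. It asks for a rate. Two brains can hold equal pools and turn them over at very different speeds, and fixation ends the process she is trying to watch. She should image live, in the ordinary way.

She begins by dissecting in physiological saline and securing the brain in the chamber. She keeps temperature, flow and sugar supply constant, alternates the lines and lets each brain settle for the same period. She then excites the donor near 458 nm and records both emission channels every few seconds until she has a steady baseline.

Next she switches to saline containing azide, notes when it actually reaches the chamber, and continues recording. Other brains receive a switch to ordinary saline, which reveals drift and bleaching. At the end of some runs, she applies a high concentration of pyruvate to see where the sensor levels off.

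For analysis, she corrects movement and background, outlines each compartment and calculates R = YFP/CFP in every frame. She divides by the baseline mean and fits a straight line to the early response, well before saturation. Binding reduces FRET, so accumulating pyruvate gives a negative slope. She compares the lines using one slope per brain for each compartment.

She should also compare their baselines, because the sensor is nonlinear and the starting level affects the slope. Without calibration, her units are fractional ratio change per minute. With those details in hand, the perfusion experiment answers her question.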